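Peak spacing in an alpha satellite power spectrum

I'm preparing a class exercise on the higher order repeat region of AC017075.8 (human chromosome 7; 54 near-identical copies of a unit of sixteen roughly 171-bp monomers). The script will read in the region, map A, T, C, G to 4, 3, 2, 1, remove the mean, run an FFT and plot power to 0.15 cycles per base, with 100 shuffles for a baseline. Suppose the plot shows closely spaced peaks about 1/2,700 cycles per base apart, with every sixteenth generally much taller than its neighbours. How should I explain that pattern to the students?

Your numbering does more than label the bases, since it weights A and T above C and G and so emphasises A+T variation. Another encoding would change peak heights and could weaken individual harmonics. However, any fixed mapping preserves the repeat period, so it cannot move the comb or create one from unrepeated sequence.

Cutting out a finite region also spreads each peak, but 54 copies put the peaks about 54 frequency bins apart, far more than their width. Mean removal only eliminates the zero-frequency term, while shuffling preserves composition and destroys order, as you intend.

You can tell the students that they are seeing two nested periodicities. The whole unit repeats almost exactly every 16 × 171, or about 2,736 bases, producing harmonics at multiples of 1/2,736 cycles per base. Its sixteen monomers resemble one another, so their contributions add in phase at every sixteenth harmonic, corresponding to multiples of 1/171, or about 0.00585. If the monomers were identical, only those tall peaks would remain. The smaller peaks exist because the monomers differ and those differences recur in every unit. Your plot should contain about 25 tall-peak positions, with uneven heights reflecting the monomer sequence and encoding.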